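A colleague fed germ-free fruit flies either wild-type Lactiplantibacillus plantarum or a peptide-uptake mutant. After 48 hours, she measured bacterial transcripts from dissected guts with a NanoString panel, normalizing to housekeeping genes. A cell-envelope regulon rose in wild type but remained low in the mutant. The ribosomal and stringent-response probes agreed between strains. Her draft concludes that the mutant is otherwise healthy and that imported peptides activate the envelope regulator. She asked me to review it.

The counts support only the statement that the regulon is lower. A mutant that had become quiescent in the gut would fail to induce these genes along with any others. Normalized probe counts describe the composition of the RNA present, so the ribosomal and stringent-response probes can look normal when synthesis has largely stopped. The evidence for this comes from a single species in cultured macrophages, and I recommended checking it in flies as follows.

First, put a fluorescent reporter under an unrelated inducer, such as anhydrotetracycline, in both strains, and confirm that both respond in broth. A constitutive reporter will not do, because old protein keeps glowing.

Second, induce one set of flies soon after colonization and another at 48 hours, each with vehicle controls. Choose the shortest pulse that clearly lifts wild type above vehicle. Both times are essential, since without the early response, a dark mutant could simply mean failed delivery.

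Third, count all bacteria using an independent label, and set the positive threshold from the vehicle samples. Divide positive cells by total cells for each biological replicate. Judge the mutant against wild type at the same time, because even wild type may have few responders.

Fourth, obtain viable counts from parallel guts to rule out death. If the mutant remains alive but loses its early response, it is quiescent. If it still responds, she can investigate specific regulation or a different gut environment. If wild type does not respond, the assay says nothing.

Finally, make two cross-checks. If the regulon has a repressor, delete it in both backgrounds and measure a target transcript in broth and flies. A double mutant that is derepressed in broth yet low in flies clears that repressor of responsibility. Then supply the nutrient in a usable form and, separately, complement the transporter. Restored growth and expression would implicate shortage, without proving that peptides signal to the regulator.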